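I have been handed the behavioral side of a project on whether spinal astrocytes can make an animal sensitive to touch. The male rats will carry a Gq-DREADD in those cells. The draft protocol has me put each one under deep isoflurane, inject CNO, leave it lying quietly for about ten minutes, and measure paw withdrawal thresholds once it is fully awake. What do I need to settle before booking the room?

My first thought is to allow plenty of recovery time, but that won't help. Rats dosed this way keep their normal mechanical thresholds even when wide awake at testing, whereas the same dose given awake makes them hypersensitive. I would end up reporting that the astrocytes do nothing.

So I need to think about what the rat is doing during activation. Under anesthesia, CNO alone weakens C-fiber synapses, and adding touch-fiber stimulation makes it strengthen them. A motionless, untouched rat probably lacks the input that hypersensitivity needs. Putting my controls under as well would match the groups without restoring the effect.

Does anything here require anesthesia? It is only an intraperitoneal injection, so no. I still need control-vector rats that receive CNO, and I need von Frey filaments, since heat thresholds don't move even with awake dosing.

I'm striking out the isoflurane. I will take baselines, give 3 mg/kg to awake rats, let them roam their cages, and test at about 1.5, 4.5, 24 and 48 hours.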